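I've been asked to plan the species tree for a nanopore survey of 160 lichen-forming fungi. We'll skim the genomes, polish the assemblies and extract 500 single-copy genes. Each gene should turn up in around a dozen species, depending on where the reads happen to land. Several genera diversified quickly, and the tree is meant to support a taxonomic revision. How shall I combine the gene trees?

What stands out is that I'll be piecing together something large from tiny, barely overlapping subsets. Recommendations formed on reasonably complete data may not survive that, since competing methods don't all degrade at the same rate.

A dozen out of 160 is over 92% missing. Habit would have me use hybrid weighted ASTRAL, which does beat ASTRAL-III at 20–60% random absence. By 80%, though, it can be the worse choice. I can't even blame the weights, because the programs also search differently and the cause is unresolved. Past 90%, ASTRAL-III can falter too. Those figures are only guides for nanopore skims, but I suspect either program alone could have us dismantling a perfectly good genus.

So I'll first plot gene presence against taxonomy to confirm that the gaps are scattered. If they are, I'll run Asteroid, unweighted ASTER and ASTRAL-III on the original gene trees, feeding Asteroid's splits into ASTRAL-III's search. I expect Asteroid to be the best of the three. To check, I'll simulate alignments on a plausible tree, cut them down to our coverage, rebuild the gene trees and compare each method's Robinson–Foulds error on the same replicates. Any genus on which the three real analyses disagree will go to the taxonomists marked as unresolved.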